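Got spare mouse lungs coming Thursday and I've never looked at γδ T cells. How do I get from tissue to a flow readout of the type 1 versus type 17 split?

The simplest reliable readout is IFNγ versus IL-17A staining after a short stimulation. Allow about eight hours, and ask for a spleen as a staining control.

Collect the lungs into cold medium, perfused with PBS if possible. Mince and shake each set in 3 ml RPMI with 1 mg/ml collagenase D and 50 µg/ml DNase I for 40 minutes at 37°C. Push through a 70 µm strainer, lyse red cells for two minutes and wash.

Incubate two million cells per well in complete medium with 50 ng/ml PMA, 1 µg/ml ionomycin and 5 µg/ml brefeldin A for three to four hours at 37°C. Keep a brefeldin-only well for setting gates.

Stain with fixable viability dye, Fc block, then CD45, CD3, TCRδ (clone GL3), CD27 and CD44. Fix, permeabilise and stain for both cytokines. You can pause overnight in buffer at 4°C after fixing.

Gate live, single CD45+ lymphocytes, then CD3+ TCRδ+ cells. They are only around 1% of leukocytes, so acquire the whole sample. Keep the CD3 gate generous, because the very bright cells are largely type 17 Vγ6 cells.

If you can't get cytokine reagents by Thursday, surface staining gives a good approximation: type 1 cells are CD27+ with low to intermediate CD44, and type 17 cells are CD27-negative and CD44-high.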